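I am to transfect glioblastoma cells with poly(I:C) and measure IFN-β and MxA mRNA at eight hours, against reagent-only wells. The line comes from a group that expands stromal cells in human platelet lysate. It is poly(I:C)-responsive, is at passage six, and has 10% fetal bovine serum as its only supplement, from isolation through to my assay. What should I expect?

My result is a ratio to cells in a complex medium, so I wonder whether they are really resting. A stimulus already in the culture would raise the denominator and flatten the induction. Platelet lysate can do that in glioblastoma cells, switching on interferon signalling even at 2.5%.

But the cells have to be exposed to it. The lysate belongs to the group's stromal cultures, and this line has only ever had serum, so there is no lysate effect to fade. I'll keep the medium, transfect as usual, and normalise to the reagent-only wells. I expect both transcripts to rise, with the size left for the experiment to tell me.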